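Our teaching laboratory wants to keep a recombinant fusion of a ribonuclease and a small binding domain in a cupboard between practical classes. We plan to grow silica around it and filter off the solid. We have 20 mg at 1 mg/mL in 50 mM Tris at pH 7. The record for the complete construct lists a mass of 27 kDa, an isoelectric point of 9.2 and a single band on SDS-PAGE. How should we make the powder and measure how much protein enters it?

Protein reaches the filter cake by joining silica particles that grow large enough to be retained. Growing silica is negatively charged, which probably explains why acidic or near-neutral proteins can give almost no powder in Tris, even when they carry a basic domain. Here the complete construct has an isoelectric point of 9.2. It is positively charged at pH 7, so the standard Tris buffer is appropriate.

Run the usual 1 mL trial beside a protein-free blank. Add prehydrolysed tetraethyl orthosilicate at 1:50, wait one hour, centrifuge at 14,500 × g and wash with water. Every milligram added must now be in the pellet, supernatant or wash. Assaying the two liquids therefore gives:

Capture = 1 − (protein mass in supernatant and wash)/(input mass).

Once capture is confirmed, scale up in the same Tris. Collect on a 0.7 μm glass-fibre filter, assay the filtrate, wash, and dry for 24–48 hours. Each milligram of protein should yield about 3 mg of powder. Check the activity of released enzyme after storage before relying on it for a class.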